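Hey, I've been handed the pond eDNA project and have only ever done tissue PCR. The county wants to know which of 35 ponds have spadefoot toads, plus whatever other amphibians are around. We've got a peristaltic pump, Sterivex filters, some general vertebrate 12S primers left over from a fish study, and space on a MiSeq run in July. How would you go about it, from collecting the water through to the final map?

I'd use species-specific qPCR for spadefoots and metabarcoding for everything else. Your leftover primers may miss amphibians, so buy an amphibian 12S set, such as batra with its human blocker. Check that local species have reference sequences.

Sample while tadpoles are present, ideally twice, after rain if your spadefoots use temporary pools. Pool 20 scoops from around each margin and pump up to a litre through each of three Sterivex filters, recording volumes and prefiltering if muddy. Expel the water, then freeze or add Longmire's buffer. Change gloves and tubing between ponds, disinfect boots, and filter a blank daily.

Extract with DNeasy Blood and Tissue, away from your tissue and PCR products, since contamination is the main risk. Run a published spadefoot assay with 8 to 12 replicates per pond and an inhibition control, cleaning up inhibited extracts. If no validated assay exists, rely on metabarcoding.

For the MiSeq, run at least four PCRs per filter, include blanks and a mock community, and aim for 50,000 to 100,000 paired 150 base reads per sample with 10 to 20% PhiX. Process with cutadapt and DADA2, using blanks to set detection thresholds.

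Map each species in QGIS as detected, not detected or inconclusive, and dipnet doubtful ponds. Pilot everything at a known spadefoot pond well before July.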